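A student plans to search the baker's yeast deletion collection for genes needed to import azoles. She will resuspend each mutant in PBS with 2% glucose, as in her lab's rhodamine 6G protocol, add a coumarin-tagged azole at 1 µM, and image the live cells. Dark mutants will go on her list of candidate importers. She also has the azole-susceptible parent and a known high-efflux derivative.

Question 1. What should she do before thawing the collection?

Answer 1. She should find a loading medium in which the parent labels. She splits growing cultures of the parent and the high-efflux derivative into PBS, PBS with 2% glucose, and the rich medium YPAD, and adds 1 µM probe. After two hours she images them at fixed settings beside unstained cells. The medium to keep is one that labels the parent and separates the pair, with YPAD preferred.

Question 2. Why is the rhodamine protocol an unsafe starting point?

Answer 2. In *Candida albicans*, rhodamine 6G separates susceptible from high-efflux cells in glucose buffer, but this azole at 1 µM leaves both dark there. In YPAD, the azole labels the susceptible cells and the high-efflux cells stay dark. Accumulation may require growth and ergosterol synthesis, or the composition of the medium may govern how much probe is available. Baker's yeast might respond differently, which is why she needs the pilot. If its parent strain were dark too, losing an importer would produce no visible change.

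Question 3. If YPAD passes, how should she run and read the screen?

Answer 3. She dilutes overnight cultures 1:50 in YPAD, shakes them for two hours at 30 °C, and adds probe directly, saving PBS for washing and mounting. She uses the lowest dose that labels clearly, starting at 1 µM for two hours. Every mutant gets the same loading time, since in susceptible *C. albicans* the signal from the more potent enantiomer climbs steeply after about 150 minutes.

A dark mutant shows reduced accumulation, which could reflect less import or more efflux. Brightness does not measure resistance either, so she determines minimum inhibitory concentrations separately for her hits. She puts the parent on every plate and shortlists dark mutants only from plates on which it is clearly labeled.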